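The liquid from boiled bacterial spores absorbs at 270 nm, which is commonly taken as a measure of their dipicolinic acid. Yet mutants nearly devoid of the acid can read high, owing to unidentified material that a buffer blank omits.

Under GFP settings, chloroplasts can likewise show a green rim of their own, which suggests a tagged protein in their envelope until untagged cells are examined. In each case, the sample supplies signal that is assigned to the target.

**Worked case**

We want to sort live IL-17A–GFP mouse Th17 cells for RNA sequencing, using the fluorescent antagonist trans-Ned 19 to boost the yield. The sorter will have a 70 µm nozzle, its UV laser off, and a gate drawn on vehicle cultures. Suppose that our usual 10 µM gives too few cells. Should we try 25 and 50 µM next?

Raising the dose puts more fluorescent material into cells that are selected for brightness. The vehicle gate omits it, as buffer omits the spores' absorber, and being UV-excited is no better an alibi than chlorophyll's being red. The yield could improve dependably with dose while the collection tube fills with non-producers.

Trans-Ned 19 can brighten the GFP channel even when the UV laser is off. Try the higher doses alongside GFP-negative cells activated, dosed and washed identically, and track proliferation, which 50 µM partly inhibits. Place each sort gate at the 99.5th percentile of the corresponding negatives, and choose the dose that delivers most cells above its own gate.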